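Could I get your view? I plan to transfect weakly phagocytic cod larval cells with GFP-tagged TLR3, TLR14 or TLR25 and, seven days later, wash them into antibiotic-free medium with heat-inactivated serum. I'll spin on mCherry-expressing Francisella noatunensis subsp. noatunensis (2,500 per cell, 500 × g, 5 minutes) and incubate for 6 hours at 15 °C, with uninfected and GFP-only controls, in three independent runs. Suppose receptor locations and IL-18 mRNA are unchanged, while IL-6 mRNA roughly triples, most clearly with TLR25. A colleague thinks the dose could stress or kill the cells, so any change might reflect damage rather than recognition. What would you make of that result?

My first thought is that 2,500 bacteria per cell overstates the burden, because these cells take up few of them. Francisella also has weakly stimulatory LPS, and six hours at 15 °C allows little replication. Damage could raise IL-6, but to explain this pattern it would have to hit TLR25 cells harder than equally infected GFP-only cells while leaving receptor locations intact. That seems unlikely, although unchanged IL-18 doesn't prove viability.

What else could the handling do? Spinning and fresh serum can briefly induce IL-6, but this cancels if uninfected wells receive the same spin and bacterial diluent. Heating the serum removes complement opsonisation equally across groups. Transfected DNA can trigger inflammation too, but seven days' recovery and the GFP-only control largely cover that.

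I'd read the result as a modest, real IL-6 response to the bacteria, probably enhanced by TLR25, provided its infected-to-uninfected ratio exceeds that of GFP-only cells. An equal rise there would indicate the cells' own response. Receptors can signal without visibly moving, so unchanged locations are compatible with this, though direct binding remains unproven. A viability stain at six hours would address your colleague's concern, and I'd expect little killing.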